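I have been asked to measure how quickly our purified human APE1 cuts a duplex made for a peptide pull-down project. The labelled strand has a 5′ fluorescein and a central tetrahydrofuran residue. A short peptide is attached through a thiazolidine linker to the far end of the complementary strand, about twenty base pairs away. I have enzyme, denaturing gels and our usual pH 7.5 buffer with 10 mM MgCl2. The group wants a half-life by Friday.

A hasty result would get the rate wrong by using so much enzyme that the substrate had gone before the first sample. I could easily do that if the word thiazolidine led me to expect a stubborn lesion.

When is such a lesion stubborn? If the peptide is joined to the abasic sugar itself, even micromolar APE1 barely cuts at pH 7.5 with 10 mM magnesium. I would then need pH 6.8, 0.1 mM MgCl2, about 20 nM enzyme and a longer incubation, plus a 3′ label to show that the cut DNA retained the peptide. Here, however, the peptide sits on the other strand, two helical turns away. The site being cut is plain tetrahydrofuran, so standard buffer is right.

1. I will anneal 60 fmol of labelled strand with 200 fmol of complement for each 10 µl reaction.

2. I will use 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA.

3. I will start with 0.1 nM APE1 at 30°C and sample at 0, 5, 10, 20, 30 and 40 minutes, stopping each portion in formamide with excess EDTA. Most cutting should happen within about ten minutes. If that leaves too few useful points, I will dilute the enzyme or sample earlier.

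4. Alongside, I will run the duplex without enzyme to measure background breakage, and a lesion-free duplex with enzyme to reveal nonspecific degradation.

5. I will separate the strands by 20% urea-PAGE and express the intact band as a fraction of lane signal.

6. I will plot ln(fraction remaining) against time. If the plot is straight, its slope is −k and the half-life is 0.693/k.

The 5′ label is sufficient, because this strand has no adduct to trace. Friday's number will go out with its buffer, temperature, and enzyme and substrate concentrations.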